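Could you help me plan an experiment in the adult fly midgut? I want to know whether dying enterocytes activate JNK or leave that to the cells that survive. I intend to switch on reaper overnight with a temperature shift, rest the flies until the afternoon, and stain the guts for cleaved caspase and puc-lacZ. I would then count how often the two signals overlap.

Add a short induction with recovery before interpreting poor overlap. In wing discs expressing hid, a 6 h pulse gives little reporter at first, then labels dying cells and survivors 6 h later. A 16 h pulse with that recovery labels mainly survivors. This isn't established for gut or reaper, so compare pulse lengths and recovery times yourself, including identically shifted flies without reaper. If different cells are labeled, run a time course and report each pattern with its timing. If not, keep your overnight protocol and confine the claim to the times examined.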